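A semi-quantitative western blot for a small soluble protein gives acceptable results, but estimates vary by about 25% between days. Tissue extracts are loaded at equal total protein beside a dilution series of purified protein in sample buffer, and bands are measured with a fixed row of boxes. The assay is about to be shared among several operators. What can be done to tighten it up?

Start by making the standards in extract lacking the target, at the same total protein as the samples. Pure protein can migrate, transfer and bind differently on its own. If no blank extract exists, check recovery from spiked samples.

- Centre equal-sized boxes on each band using a written rule and local background subtraction, since a fixed row clips shifted bands. Try this on old images first.
- Use 0.2 µm membrane and fixed transfer conditions, checking for blow-through with a second sheet.
- Normalise to a total protein stain and stay within the linear range.
- Freeze single-use standards and a pooled control extract for every gel.

Before handover, have each operator run the same samples in duplicate on three days. A CV of around 15% is a realistic goal.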